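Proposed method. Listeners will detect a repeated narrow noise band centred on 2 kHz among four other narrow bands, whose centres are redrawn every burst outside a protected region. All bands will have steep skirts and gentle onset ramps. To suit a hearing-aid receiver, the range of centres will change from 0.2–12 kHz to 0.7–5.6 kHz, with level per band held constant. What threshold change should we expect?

Comments. Spectral splatter is the obvious objection, but the skirts and ramps deal with it.

More important is that a handful of unpredictable competitors will have less room in which to fall, all of it near the target. If listeners rely on hearing the target as a separate object, they may lose much more than an energy calculation allows, probably through confusion with its neighbours. Your bands are sparse and changeable enough to behave this way. A forecast of a few decibels could therefore be too low, and the receiver would get the blame.

With random pure tones, a three-octave range around the signal can raise thresholds by roughly 20 dB, up to on-frequency levels, despite an unchanged protected region. This is untested for noise bands, so allow for it and find out.

1. Leave 20 dB of additional room in staircase starts and limits.
2. Interleave both ranges on wideband headphones, scoring relative to quiet.
3. Add a reference with centres within a third of an octave of 2 kHz, matching count, level and timing. If the suspicion is right, narrow-range thresholds should approach it.
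4. Add a condition matching bands per octave, to distinguish range from density.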